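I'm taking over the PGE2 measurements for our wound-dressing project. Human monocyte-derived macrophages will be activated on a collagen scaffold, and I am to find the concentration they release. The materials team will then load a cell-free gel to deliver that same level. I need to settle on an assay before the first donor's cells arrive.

Most people would run an ELISA and hand over the number. That risks overloading the gel, because a kit marketed as specific can read notably higher than liquid chromatography with tandem mass spectrometry (LC-MS/MS). The evidence concerns one kit and mouse marrow macrophages exposed to Pam3CSK4 for 24 hours. Even between labs the results vary, so our human cells need their own check.

I'll snap-freeze paired aliquots of four supernatants immediately. I'll also prepare supernatant from activated cells given indomethacin, with and without verified PGE2 near our expected level. Both assays get everything, since a head-to-head accuracy test on known amounts is lacking.

The LC-MS/MS aliquots get 2.1–2.9 ng PGE2-d4 per 1 mL before extraction. I'll confirm separation from PGD2, which weighs the same, and quantify PGE2/PGE2-d4 against an accompanying curve.

A misread spike means recalibrating with verified PGE2 in our medium and repeating. Once both get it right, I'll keep the ELISA if the samples agree, and give the team the LC-MS/MS figure if ELISA is consistently higher.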